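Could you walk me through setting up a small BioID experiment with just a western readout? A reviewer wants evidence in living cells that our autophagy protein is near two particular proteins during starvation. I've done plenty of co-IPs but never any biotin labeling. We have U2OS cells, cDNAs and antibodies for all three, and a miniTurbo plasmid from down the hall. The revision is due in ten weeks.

Fuse miniTurbo to the end of your protein known to tolerate tags, and make a miniTurbo-only control. Express both modestly, and check localization. Allow three weeks for this, leaving time for three replicates.

Use one 10 cm dish per condition, comparing fed and starved cells for both constructs, plus a no-biotin sample. Starve in EBSS for two hours with 500 µM biotin, labeling fed cells equally.

Wash five times in cold PBS, since free biotin competes for beads. Lyse in RIPA, save 5% as input, and rotate overnight with 30 µL magnetic streptavidin beads. Wash with RIPA, 1 M KCl, 2 M urea and RIPA again, then boil in sample buffer with 2 mM biotin.

Blot for both targets, your bait and an unrelated protein, looking for enrichment over miniTurbo alone. Block streptavidin blots with BSA, because milk contains biotin. If labeling works but a target appears only in the input, it may accept biotin poorly, so move miniTurbo onto that target and blot for your protein.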